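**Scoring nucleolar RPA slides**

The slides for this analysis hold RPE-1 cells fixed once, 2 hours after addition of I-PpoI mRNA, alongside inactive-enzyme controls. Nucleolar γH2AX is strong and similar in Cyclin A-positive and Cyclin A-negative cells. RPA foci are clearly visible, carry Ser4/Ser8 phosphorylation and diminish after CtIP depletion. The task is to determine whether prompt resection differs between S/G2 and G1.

G1 cells start accumulating nucleolar RPA after about 4 hours of nuclease exposure, so late samples can mask an S/G2 preference. These slides were fixed at 2 hours, so the ordinary single-time comparison is appropriate.

1. Set the cutoff from the inactive control, because it defines background.
2. Count foci inside and around nucleoli, because resection can precede caps.
3. Divide RPA-positive damaged cells by all damaged cells in each group, so that uncut cells do not dilute the result.
4. Compare the fractions across replicates and report them directly, since they already measure prompt resection.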